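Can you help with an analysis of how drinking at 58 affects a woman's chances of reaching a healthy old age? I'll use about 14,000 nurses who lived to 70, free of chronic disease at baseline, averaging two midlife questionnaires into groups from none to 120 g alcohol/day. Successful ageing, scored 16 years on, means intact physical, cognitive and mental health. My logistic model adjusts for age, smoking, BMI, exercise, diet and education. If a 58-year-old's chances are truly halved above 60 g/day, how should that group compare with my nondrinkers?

I notice that the question concerns a woman's chances at 58, while the sample contains only women who reached 70. Anyone who died earlier failed to age successfully, yet disappears from the denominator. That cancels only if both groups die equally often, which is unlikely above 60 g/day. The risk ratio among survivors is the true ratio multiplied by nondrinkers' survival divided by heavy drinkers' survival. With rough survival figures of 90 and 75 percent, 0.5 becomes 0.6. Erasing the harm would require heavy drinkers' survival to be halved, which seems implausible, but appreciable dilution is likely, and covariate adjustment cannot restore the missing deaths.

I also wonder who the nondrinkers are. Some may have stopped because of alcohol problems or failing health. Excluding baseline disease helps considerably, but if their chances remain a tenth below those of comparable women, the ratio moves to about 0.67.

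Finally, such heavy drinking is probably rare among these nurses. If roughly 100 qualify and a tenth of nondrinkers succeed, I would expect only six or seven successes in that group, enough uncertainty to hide real harm.

I therefore expect heavy drinkers to fare worse, but by less than the true halving, with an odds ratio of roughly 0.55 to 0.7 and an interval that may include one. To answer your question, I would start with all eligible women at baseline, count deaths as unsuccessful ageing, separate former drinkers from lifelong abstainers, and report adjusted probabilities and their ratio.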